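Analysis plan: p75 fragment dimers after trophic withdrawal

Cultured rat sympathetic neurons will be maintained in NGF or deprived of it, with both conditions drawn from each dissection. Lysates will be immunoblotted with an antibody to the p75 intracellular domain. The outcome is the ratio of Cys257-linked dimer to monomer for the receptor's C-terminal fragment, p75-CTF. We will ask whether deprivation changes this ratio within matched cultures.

All compared samples will be prepared in SDS sample buffer containing 1% β-mercaptoethanol, with heating and time in buffer held constant. Omitting reductant can smear p75-CTF and deplete the monomer band, probably through aggregation, which could bias the outcome upward. The transmembrane dimer withstands 1%, whereas the conventional 5% or equimolar DTT may reduce it.

Lysis will be performed cold with protease inhibitors and 10 mM iodoacetamide. Because the 1% value derives from one laboratory, we will first examine a single lysate at 0%, 1% and 5% in lanes separated by empty wells. Acceptance requires diminished smearing, a distinct 25–30 kDa monomer and a retained dimer near 50 kDa. Dimer loss will prompt a lower concentration, and residual smearing a slightly higher one. Full reduction and a cell line expressing wild-type or C257A receptor will establish band identity.

Background-corrected dimer intensity will be divided by monomer intensity and compared within each dissection. Results will be reported with the reductant concentration and will not be interpreted as absolute cellular proportions.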